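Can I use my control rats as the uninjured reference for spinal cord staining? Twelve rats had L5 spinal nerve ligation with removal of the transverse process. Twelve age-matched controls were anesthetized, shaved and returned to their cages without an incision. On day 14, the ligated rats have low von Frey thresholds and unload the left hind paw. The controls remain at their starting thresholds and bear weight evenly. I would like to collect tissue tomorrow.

Yes, go ahead. The thing to check is what was done to the controls, and yours were never cut.

Normal thresholds can mislead when controls have had a sham operation that exposes the nerve and removes bone. Two weeks later, those rats may withdraw at the usual force and bear weight evenly, yet overreact to stronger forces on the operated side. Showing that they have recovered means grading response intensity well above threshold and comparing the change in area under that curve with the change in naive rats. Evidence for this lingering effect is limited and differs between labs, so check it yourself if you add operated shams.

Your controls have no surgical injury from which to recover. Their stable thresholds and even weight bearing support the ordinary reading, and you need no extra testing before collection. Compare the groups as planned and describe the controls as anesthesia-only animals. Any staining difference will reflect the whole operation, including both the surgical approach and the ligation.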